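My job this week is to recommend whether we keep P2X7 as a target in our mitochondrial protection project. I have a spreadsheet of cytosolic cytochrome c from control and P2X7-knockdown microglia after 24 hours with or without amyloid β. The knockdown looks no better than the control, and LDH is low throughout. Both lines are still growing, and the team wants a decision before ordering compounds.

The decision depends on how much cytochrome c left the mitochondria, but this spreadsheet shows only what stayed in the cytosol. Microglia appear to export the protein in microvesicles, even with low LDH, and loading seems to depend on P2X7. Our controls could be releasing more and exporting more, concealing protection by the knockdown. I need a repeat that measures mitochondrial loss.

I will keep the medium from every treated and untreated well, spin it at 800 × g for 10 minutes at 4°C, and combine the pelleted cells with the adherent ones. Spinning the supernatant at 10,000 × g, initially for 30 minutes, will give me vesicles. I will lyse those and add 1 µg of carbonic anhydrase as a loading standard.

Next I will count and fractionate the cells, with digitonin titrated separately for each line, and blot known cell equivalents of mitochondria (M), cytosol (C) and vesicles (V). I need cytochrome c itself in V, since total vesicle protein cannot reveal cargo differences.

Dividing M by COX IV, provided treatment leaves that marker unchanged, gives m. The deciding quantity for each line is L = 100 × (1 − m_treated/m_untreated). I will report L(control) − L(knockdown) in percentage points, with a confidence interval across independent experiments and with C and V beside it.

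Degradation or reduced synthesis could also lower M, so I will check whether C and V gain what M loses. If the total is conserved, the treatment-induced change in (C + V)/(M + C + V) should give the same ranking. Otherwise, I will assay the leftover medium and label L net depletion.

The export evidence is semiquantitative and narrow, so our own vesicle blots matter. I will also probe that pellet for mitochondrial markers, because it could contain mitochondria or apoptotic bodies. A reliably smaller L in the knockdown would support keeping the target.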